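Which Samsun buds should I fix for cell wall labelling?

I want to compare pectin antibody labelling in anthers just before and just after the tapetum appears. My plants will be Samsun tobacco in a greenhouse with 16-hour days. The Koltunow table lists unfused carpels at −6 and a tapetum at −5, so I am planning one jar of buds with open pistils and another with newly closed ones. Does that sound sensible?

Test that sorting rule before filling the jars. In Xanthi at 23 °C with 9-hour days, the inner tapetum is already forming while the carpel tips remain unfused, sometimes about two days ahead of closure. Whether Samsun does this in long days is an open question. If it does, your "before" jar will include anthers that belong in the other one.

Take about ten buds from several plants, with pistils roughly 0.5–1.5 mm long. Make sure several have almost closed tips, since those are the most informative. Cast each surface and then section the same bud. There is a hint, no more, that tips can seem joined before they really are. For each specimen, write down separately whether the carpels are fused, whether there is an inner tapetum and whether there is an outer one. Looking only for a complete ring would miss the early inner layer.

If tapetum turns up only alongside fused carpels, use your two jars. If even one unfused bud has an inner tapetum, classify all your samples from anther sections.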